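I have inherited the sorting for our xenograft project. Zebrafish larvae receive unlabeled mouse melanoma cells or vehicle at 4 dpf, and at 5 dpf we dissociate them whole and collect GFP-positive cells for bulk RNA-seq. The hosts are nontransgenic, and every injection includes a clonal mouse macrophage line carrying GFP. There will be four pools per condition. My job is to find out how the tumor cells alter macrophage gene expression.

Green cells from whole larvae make me pause over what produces the green. When it comes from the fish's own mpeg1.1:GFP reporter, the sort includes metaphocytes, neutrophils, and dendritic-like and NK-like cells, even at 5 dpf. All of them express *mpeg1.1*, so removing autofluorescent events cannot turn that mixture into macrophages. I would then need separate evidence of identity, such as a validated second reporter.

Our hosts have no transgene, though. The only cells making GFP belong to the macrophage clone we injected, whose identity was known beforehand. A host metaphocyte can transcribe as much *mpeg1.1* as it likes without making any GFP. Another macrophage reporter would add nothing useful.

I will run the ordinary sort. Uninjected larvae will show me the background, and the cultured clone will show me where positive cells fall. I will keep the samples cold, collect live GFP-positive singlets and rerun an aliquot to check sorting accuracy. Then I will align to a combined mouse and zebrafish reference, as usual for xenografts, and compare mouse gene counts with each pool as one replicate.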